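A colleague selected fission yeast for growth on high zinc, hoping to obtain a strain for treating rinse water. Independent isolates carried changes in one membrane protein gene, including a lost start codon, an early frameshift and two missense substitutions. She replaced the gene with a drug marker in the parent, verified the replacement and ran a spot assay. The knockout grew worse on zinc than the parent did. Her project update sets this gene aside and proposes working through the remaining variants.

None of the selected isolates actually lacks the gene. Each retains nearly all of its coding DNA, so the knockout tested a genotype that the selection never returned. Even a start loss or early frameshift may leave residual or altered function, and complete removal can have the opposite effect on growth. The recurrent gene remains her best candidate.

She should first rebuild the start loss and both missense changes, and ideally the frameshift. Each exact change belongs at the native locus of the unselected parent, with the remaining coding and regulatory sequence preserved. If editing leaves a marker, the wild-type control needs the same insertion. This is the work most likely to change her conclusion.

Next she should spot tenfold dilutions of the parent, each reconstruction, its original isolate and the knockout together, on the zinc medium used for selection and on medium without added zinc. Another metal or a metal-responsive reporter cannot settle the matter, since a knockout may resemble the selected alleles there and still differ on zinc.

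A reconstruction that grows like its isolate shows that the allele is sufficient. It would count as equivalent to the deletion only if those two also matched on zinc.

For an independent check, she should backcross the isolates and dissect tetrads. Two tolerant spores in each indicate a single locus. She should then sequence separate pools of roughly twenty tolerant and twenty sensitive progeny. A causal or tightly linked variant should appear in nearly all reads from the first and almost none from the second, while unlinked passengers sit near half. This also helps locate other contributors if the reconstructions fall short. She should score a maintained heterozygous diploid as well, without treating recessiveness as proof of a null.

Evidence for such reversals is limited, so these tests must decide her case. Even a successful reconstruction would leave the protein's behavior unexplained.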